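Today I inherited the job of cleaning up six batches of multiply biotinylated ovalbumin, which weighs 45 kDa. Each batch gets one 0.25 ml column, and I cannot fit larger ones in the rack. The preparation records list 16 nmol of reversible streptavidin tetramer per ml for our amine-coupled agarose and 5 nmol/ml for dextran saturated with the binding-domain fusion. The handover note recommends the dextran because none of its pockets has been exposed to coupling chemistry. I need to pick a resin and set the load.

The note tells me how well each tetramer works, but I am short of space, so I need binding per millilitre. That is ligand density multiplied by targets per ligand.

I will assume two usable pockets, with efficiencies of 0.5 after amine coupling and 0.75 for the fusion. The agarose then gives 16 × 2 × 0.5 = 16 nmol of ovalbumin per ml, and the dextran gives 5 × 2 × 0.75 = 7.5. Better pockets cannot compensate for having a third as many, and adding more fusion will not help beads that are already saturated.

Multiplying by 45 ÷ 1,000 gives 0.72 and 0.34 mg/ml. I will take the agarose and load 80% of what 0.25 ml should hold, which is about 0.14 mg.

My efficiencies are only rough guesses for ovalbumin. Before committing the batches, I will overload one column for 30 minutes, subtract the flow-through and wash protein from the input, and check how much elutes.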